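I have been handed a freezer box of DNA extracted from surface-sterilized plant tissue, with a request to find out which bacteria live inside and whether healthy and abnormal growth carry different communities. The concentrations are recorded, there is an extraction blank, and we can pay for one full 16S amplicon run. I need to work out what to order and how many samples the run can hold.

Nearly all this DNA is the plant's. Its chloroplasts and mitochondria carry rRNA genes that general primers amplify, so I could lose almost the whole run to them. Chloroplast-discriminating V5–V7 primers with size selection sometimes remove virtually all host reads and sometimes leave over 90%. Labs get mixed results for untested reasons, so my first job is to check this tissue.

I will sequence a pilot with 799F/1193R and no blockers, cutting the bacterial band away from the longer mitochondrial product. I cannot trust the gel alone, since chloroplast products run with the bacterial ones. After classifying reads, I will calculate f, bacterial reads over total reads. If host reads are scarce, I can go straight to budgeting.

Otherwise, I need the host's small-subunit rRNA sequences for whichever organelles appear, even if that means sequencing the cultivar. I will align them with the primers and diverse bacteria, including likely residents, and choose blocking oligos that match the host exactly and bacteria poorly. Each needs a 3′ C3 spacer to prevent extension and a melting temperature above the primer's. Mid-amplicon sites are allowed. Blocking both organelles can give roughly twentyfold enrichment in galls, while a mitochondrial blocker can be enough in wheat leaves.

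The blockers go into the first PCR, a 25 µL high-fidelity reaction with 0.2 µM of each primer and about 25 ng of DNA. I will start at a five- to tenfold excess over primer and tune that together with annealing temperature. Then I will bead-clean, size-select and index.

Before committing the box, I will sequence about three extracts with and without blockers, plus the blank, and recalculate f. At equal depth, I will compare pairs by weighted UniFrac and PERMANOVA and look for lost taxa. So few pairs cannot exclude modest bias.

Finally, I will find the bacterial depth D where rarefaction flattens and budget at least D/f quality-filtered reads per sample, using my lowest f. Every sample gets the same region and protocol.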